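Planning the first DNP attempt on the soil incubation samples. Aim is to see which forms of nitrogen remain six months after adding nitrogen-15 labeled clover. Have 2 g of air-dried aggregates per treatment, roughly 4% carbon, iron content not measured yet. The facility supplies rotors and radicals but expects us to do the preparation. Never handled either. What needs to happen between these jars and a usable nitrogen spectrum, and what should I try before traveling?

You need to grind the soil finely, dampen it with radical solution and pack it into a rotor. The main risks are iron, which cuts the enhancement, and too little nitrogen-15, so check both first.

Before traveling, I would do the following:

- Measure total nitrogen, nitrogen-15 enrichment and dithionite-extractable iron, and send the facility the results. Iron above roughly 1% is a warning, though there is no sharp cutoff.
- Grind a representative 500 mg per treatment to a flour and remove magnetic grains with a strong, wrapped magnet.
- If iron is high, have an HF-trained lab demineralize about 1 g, typically with repeated 2 to 10% HF washes. HF is extremely hazardous and removes some mineral-bound and soluble nitrogen, so measure the loss and bring untreated soil too. A light density fraction is safer, but mainly represents plant residues.
- Practice wetting spare soil to a damp paste without free liquid, and note the volume needed.

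At the facility, start with about 50 mg for a 3.2 mm rotor and roughly 15 to 25 microliters of 10 mM AMUPol in 60:30:10 deuterated glycerol, D2O and H2O. Mix for several minutes, then pack, weigh and freeze promptly, since soil can consume the radical. Ask staff to supervise the first rotor, because sapphire cracks easily.

At about 100 K and 8 to 10 kHz spinning, check the carbon enhancement away from the glycerol peaks. Then run nitrogen cross polarization with a contact time near 1 ms and a recycle delay of 1.3 times the proton buildup time, allowing several hours to overnight per sample. If enhancement is poor, try 20 mM radical or AsymPol-POK, then the demineralized soil.

Expect a dominant amide peak near 120 ppm on the liquid ammonia scale, with weaker amine and heterocyclic signals. Cross polarization underrepresents nitrogen without attached protons, so treat areas as comparative. Bring the original labeled clover too, as both an easy setup sample and your starting composition.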